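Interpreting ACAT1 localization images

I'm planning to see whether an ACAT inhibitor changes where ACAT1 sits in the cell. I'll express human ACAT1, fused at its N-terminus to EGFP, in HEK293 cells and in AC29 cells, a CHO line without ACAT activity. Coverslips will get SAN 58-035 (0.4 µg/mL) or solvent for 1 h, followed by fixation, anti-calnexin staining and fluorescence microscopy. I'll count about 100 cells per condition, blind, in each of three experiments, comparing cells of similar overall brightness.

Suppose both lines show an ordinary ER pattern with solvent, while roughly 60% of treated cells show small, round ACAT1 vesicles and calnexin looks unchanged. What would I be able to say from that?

Let's follow what touches the protein, starting with the tag. EGFP dimerizes weakly, and on an abundant, oligomeric ER protein it can zip membranes into whorls that look like round bodies. To explain our result, though, it would have to leave the ER normal in solvent and then reorganize it within an hour in 60% of equally bright treated cells. That clustering depends mainly on expression level, which we have matched, and substantial whorls would usually draw in calnexin too. The tag could influence the shape of a drug-triggered response, but it is unlikely to be the cause of the difference.

Next we have the solvent, coverslip, fixative and permeabilizing detergent. Fixation can vesiculate ER, and detergent can disturb lipid-rich membranes. However, both groups get the same handling, and general damage should also break up the calnexin pattern. We see neither that nor vesicles in the controls.

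Then there is the inhibitor, a hydrophobic amide that will partition into membranes. At 0.4 µg/mL, roughly 1 µM, it is at an ordinary inhibitory dose, and a nonspecific membrane effect strong enough to make vesicles should be visible across the ER. Its intended action can also raise free cholesterol locally, so we can't distinguish a consequence of binding from a consequence of blocked esterification. AC29 doesn't settle that, because our construct should restore its ACAT activity.

We can therefore say that SAN 58-035 redistributes EGFP-ACAT1 into small, vesicle-like structures within an hour in most cells, without gross disruption of the calnexin-marked ER. This happens in two cell backgrounds and doesn't require endogenous ACAT activity. Whether the structures are detached vesicles or ER subdomains remains open, and staining untagged ACAT1 would extend the finding to the native enzyme, but the localization conclusion stands.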